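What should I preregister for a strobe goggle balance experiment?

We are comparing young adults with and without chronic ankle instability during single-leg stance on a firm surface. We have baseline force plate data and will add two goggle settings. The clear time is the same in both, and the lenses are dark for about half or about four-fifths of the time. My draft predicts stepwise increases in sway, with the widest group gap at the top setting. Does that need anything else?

Best answer: I would change both predictions. Your top setting gets its extra darkness by lengthening each cycle, so it also flashes less often. You have two different stimuli with no guaranteed order of difficulty. Report the occluded fraction, opaque / (clear + opaque), and the frequency, 1 / (clear + opaque), for each, with times in seconds.

For controls, predict a plateau, with sway velocity roughly one and a half times baseline at either setting. For the ankle group, predict an equal or smaller rise at the slower setting, which would put the wider gap at the faster one. Mark that second prediction as tentative, since it has much less support than the plateau. Fast flicker might disturb balance directly, or people might stop relying on vision once it is obviously poor, but neither explanation is established.

Preregister total or mediolateral velocity, categorical settings and a two-sided group-by-setting test. Counterbalance the order and record retries, so that practice cannot masquerade as a setting effect. To isolate the amount of vision lost, you would need to vary occlusion while holding frequency constant.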